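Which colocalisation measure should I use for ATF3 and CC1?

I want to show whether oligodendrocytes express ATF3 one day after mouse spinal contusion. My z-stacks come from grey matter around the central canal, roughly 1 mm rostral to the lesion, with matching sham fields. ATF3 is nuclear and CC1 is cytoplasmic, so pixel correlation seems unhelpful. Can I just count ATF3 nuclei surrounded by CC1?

Count cells, but establish their identity first. At that time and location, injury can make neurons CC1-positive, so your count could credit neuronal ATF3 to oligodendrocytes. Shams will not reveal this, because CC1 works there, as it does in injured white matter. Demand nuclear SOX10 plus CC1 for each grey matter oligodendrocyte, then compare ATF3 rates by animal. The warning rests on limited observations, so add NeuN to check your own injured and sham sections. Without extra markers, say these unidentified cells may be neurons and reserve oligodendrocyte conclusions for white matter.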